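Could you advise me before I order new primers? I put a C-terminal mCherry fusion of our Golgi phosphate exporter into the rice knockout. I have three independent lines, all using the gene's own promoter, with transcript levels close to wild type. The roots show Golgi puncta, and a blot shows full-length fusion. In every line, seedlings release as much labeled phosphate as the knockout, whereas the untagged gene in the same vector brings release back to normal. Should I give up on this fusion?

Yes, rebuild it with the tag somewhere else, because this fusion fails to complement.

High efflux can give a false verdict when a Golgi transporter is heavily overproduced. Some active protein can then reach the cell surface and probably release solute there, making the line resemble the knockout. Your lines use the native promoter and have about wild-type transcript levels, so that concern does not apply. The untagged control also shows that the vector and the assay can deliver a rescue.

Try an N-terminal fusion and a version with a longer flexible linker, keeping the same promoter. Recover at least two independent lines for each and check their transcripts as before. Load the seedlings for about two hours, wash them cold, and follow release into unlabeled phosphate medium, with wild type, the knockout and the untagged line alongside. Divide medium counts by the sum of medium and tissue counts, and adopt whichever fusion returns that fraction to normal. There is no need to search the present lines for surface fluorescence before ordering.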